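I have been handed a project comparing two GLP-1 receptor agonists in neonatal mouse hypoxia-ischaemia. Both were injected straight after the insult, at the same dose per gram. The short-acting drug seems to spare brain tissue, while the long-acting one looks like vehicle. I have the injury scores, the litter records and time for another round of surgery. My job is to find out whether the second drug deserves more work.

Equal doses need not have equal side effects. These drugs seldom cause hypoglycaemia in adults, but in injured pups semaglutide can lower glucose within half an hour and keep it down for a day or more, at a dose where exendin-4 does not. Low glucose worsens brain injury and could cancel the whole benefit. Adding animals would only measure that cancellation more precisely.

So my first need is blood glucose for each drug and vehicle, before dosing and at 30 minutes, 2 hours and 24 hours. It must come from injured pups, since healthy ones may cope. Meanwhile I will count deaths by group. If dead pups were given the maximum injury score, I will also report survivors separately.

If glucose falls, I will give it orally, starting at 2 mg/g, and measure again to see whether more is needed. Each drug then gets its own titration, including downwards. For semaglutide that means single injections across roughly 0.1–0.5 µg/g. I want protection with normal glucose and no excess deaths.

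Changing dose and glucose together would leave the cause unclear, so I need six groups: vehicle, original dose and lower dose, each with and without glucose. If the original dose protects once supplemented, judged against vehicle plus glucose, that supports masking.

Before blaming penetration, I will check brain cAMP about 30 minutes after intraperitoneal injection, as an indirect sign of engagement. Going subcutaneous is no shortcut, because semaglutide acts more slowly that way and can still cause hypoglycaemia. I will also record temperatures once pups are back with the dam, since cooling could exaggerate protection.

The evidence behind this is thin, limited to one strain treated immediately, so the cause is probable and the doses provisional. If my glucose readings are normal, I will turn to exposure, timing and power.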